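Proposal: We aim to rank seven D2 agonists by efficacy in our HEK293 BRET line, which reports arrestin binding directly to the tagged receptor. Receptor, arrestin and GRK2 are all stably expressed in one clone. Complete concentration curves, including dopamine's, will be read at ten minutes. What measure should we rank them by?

Review: Uneven transfection would be most reviewers' objection, but a single stable clone removes it. Comparing responses at saturating doses also raises the question of a ceiling, since amplification can make unequal inputs look equal. In virus-like particle assays, extra replication machinery can hide an inhibitory genome, probably by relieving competition.

For receptors, such masking requires a little activation to produce the whole signal. D2 GαoA BRET can meet that condition, giving dopamine-sized curves even for an agonist apparently inactive by cAMP. Experience is mixed, so users of that sensor should check it with aripiprazole.

Your signal, however, comes from arrestin bound to individual receptors, with no catalytic multiplication, and weak agonists remain partial in this readout. Use the ordinary measure. Fit each curve with its maximum free, express that as a percentage of dopamine's, and report the order as efficacy for arrestin recruitment.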